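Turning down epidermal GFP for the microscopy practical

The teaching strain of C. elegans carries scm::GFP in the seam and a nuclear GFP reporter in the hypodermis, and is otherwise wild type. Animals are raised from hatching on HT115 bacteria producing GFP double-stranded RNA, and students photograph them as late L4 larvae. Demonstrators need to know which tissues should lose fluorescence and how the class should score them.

Expect both tissues to dim. One epidermal tissue can be spared when the trigger is made inside the other, as when an intron-spaced hairpin driven by dpy-7syn1 silences hypodermal GFP and leaves the seam bright. Even that confinement needs checking with reporters, because labs report mixed results on spread from transgenes.

These animals eat their double-stranded RNA. It enters through the intestine and is distributed to both the hypodermis and the seam, so the ordinary expectation for systemic RNAi applies. Follow the standard feeding procedure.

1. Seed plates containing IPTG and the appropriate antibiotic with the GFP clone, and seed matching plates with the empty vector. The controls show normal brightness on the same diet.
2. Place synchronized L1 larvae on both sets and grow them at 20 °C. Matching ages keeps developmental changes in the reporters from being mistaken for silencing.
3. Wait until late L4, roughly two days. RNAi removes the message, and existing GFP protein takes time to disappear.
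4. Choose an exposure for each tissue on the empty-vector animals, avoiding saturation. The two reporters may differ considerably in brightness.
5. Photograph treated animals at those settings. Automatic exposure would brighten weak signals and conceal the knockdown.
6. Locate the nuclei by DIC before calling a signal absent. A nucleus that is out of focus can look silenced.
7. Record each tissue in each animal as absent, reduced or unchanged. Feeding varies in strength, and the two reporters need not fade equally.
8. Read loss in both tissues as successful systemic knockdown. If neither dims, check the clone and prepare fresh plates, since poor induction is a common fault.

No promoter controls or sid-1 crosses are needed, because nothing in this exercise was meant to confine silencing to one tissue.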